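A protein that binds well within a complex may bind undetectably alone. For example, a nanobody can recognise histones H2A and H2B loaded together on a blot, probably because they pair up again on the membrane, yet recognise neither separately. Repeating the separate lanes would only reproduce the blanks, since the error lies in what was left out.

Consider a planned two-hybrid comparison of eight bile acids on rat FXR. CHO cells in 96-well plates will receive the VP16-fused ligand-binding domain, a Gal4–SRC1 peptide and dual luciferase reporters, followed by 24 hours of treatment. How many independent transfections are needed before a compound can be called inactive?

This design also separates a subunit from its companion, inviting a downward bias that averaging cannot remove. FXR corresponds to one histone and its partner RXR to the other. More replicates might merely make a false negative look precise.

In HeLa cells, FXR can need added RXR to recruit coactivators even with Gal4 binding the DNA, probably because endogenous RXR runs short. Whether the CHO system does must be tested first. Compare vehicle, strong agonist and weak agonist with and without roughly 5 ng of unfused RXRα per well, at equal total DNA. If RXR helps, fix the lowest dose giving clear induction. Then calculate replicate numbers from the weak agonist's response and scatter in that mix.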